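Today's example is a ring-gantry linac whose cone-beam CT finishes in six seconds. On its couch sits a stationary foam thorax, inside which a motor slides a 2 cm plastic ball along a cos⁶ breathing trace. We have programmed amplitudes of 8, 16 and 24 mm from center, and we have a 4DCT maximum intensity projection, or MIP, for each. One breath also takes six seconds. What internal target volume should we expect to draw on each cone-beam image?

Start with geometry. The ball's volume is V = πd³/6, or 4.2 cc. At amplitude A it sweeps V + πd²A/2, so our MIPs should approach 9, 14 and 19 cc.

You might expect the cone-beam volumes to follow, since each scan covers a whole breath. Instead, predict about 9, 5 and 5 cc.

Why? This ball lingers at exhale. On a long path, every other position appears in so few projection angles that it reconstructs as a faint smear. You end up outlining little more than the resting ball.

Remember how abruptly this happens. Up to 10 mm amplitude, expect the MIP volume. From 15 mm, expect about 1.2V, which is roughly 40% of the MIP or less, and further travel adds almost nothing. Between those amplitudes, measure, because interpolation will mislead you.

These boundaries rest on one target size and one scanner model, so verify them on your machine. Contour at −600 HU, remove artifacts in a fixed lung window, and compare with a 60-second scan, which should restore the envelope up to 20 mm. Never report the small contour as the full motion.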